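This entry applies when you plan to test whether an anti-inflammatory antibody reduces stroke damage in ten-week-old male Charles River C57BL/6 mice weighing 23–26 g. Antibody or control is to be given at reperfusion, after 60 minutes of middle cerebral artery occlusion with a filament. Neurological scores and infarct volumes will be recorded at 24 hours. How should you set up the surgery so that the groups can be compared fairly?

The customary operation closes the common carotid, which can infarct the posterior cerebral artery territory as well. Those mice have worse deficits and lesions about twice the size, so a chance imbalance can mimic or hide an antibody effect.

1. Check our current operation first, because labs differ in what they find. Score about 20 mice blind for hippocampal and thalamic infarcts, accounting for early deaths and exclusions. If there are none, retain it and keep scoring.
2. Otherwise, train in steps 3–6 and pilot them against it with random allocation.
3. Place a temporary tie on the pterygopalatine artery, so that collateral flow does not weaken ischemia.
4. Introduce a 0.23 mm filament with a 1.5 mm coating via the external carotid. A 4 mm coating can itself cause posterior infarcts.
5. Keep the common carotid flowing throughout, since it supplies the posterior territory past the short filament.
6. Record laser Doppler flow to verify depth, and remove the filament and tie at 60 minutes.
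7. Use the new operation if posterior infarcts are less frequent and the flow reduction still exceeds 80%.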